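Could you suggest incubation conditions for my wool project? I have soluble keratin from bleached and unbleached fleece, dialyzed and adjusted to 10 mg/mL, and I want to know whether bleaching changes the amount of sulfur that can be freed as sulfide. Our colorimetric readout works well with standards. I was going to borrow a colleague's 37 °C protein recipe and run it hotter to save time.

If that recipe contains ascorbate, drop it. Base liberates the sulfide without any reducing agent, and ascorbate, which contributes nothing at 37 °C, strongly suppresses recovery in 80 °C sodium hydroxide for reasons still unknown.

Bring your keratin to about 0.2 M trisodium phosphate, 0.12 M SDS and 40 mM zinc acetate before warming it. Phosphate gives steadier results than hydroxide, SDS keeps protein dissolved, and zinc catches the emerging sulfide. Allow 45 minutes at 95 °C, capped and shaking, and confirm that longer heating adds nothing. Then wash the precipitate and develop it as methylene blue.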